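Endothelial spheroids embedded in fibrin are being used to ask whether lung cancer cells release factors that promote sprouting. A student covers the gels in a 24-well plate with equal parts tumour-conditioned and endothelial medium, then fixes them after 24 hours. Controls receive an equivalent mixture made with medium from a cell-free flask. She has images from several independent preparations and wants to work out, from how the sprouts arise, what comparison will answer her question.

Secreted factors diffuse into the gel and prompt endothelial cells to invade it. The summed length of a spheroid's sprouts therefore reflects baseline invasion plus the response to whatever the tumour cells changed in the medium.

Sustained for days, that same stimulus keeps a self-assembled network growing and widening when it should stabilise. This is why chips that must carry flow after a week are given about one-third conditioned medium, with the dose chosen by perfusion. Here the spheroids are fixed after one day in a well, and nothing has to flow through them. Sprouting is itself the readout, so the equal mixture can stand.

The ordinary analysis follows. First, sum the sprout lengths for each spheroid, blind to treatment. Next, average these totals for each condition within each preparation. Because the control shares the base medium and starting serum, the ratio R = treated mean / control mean estimates the effect of conditioning. Finally, average log R across independent preparations, calculate its confidence interval, and convert back. An interval lying above one supports increased sprouting.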